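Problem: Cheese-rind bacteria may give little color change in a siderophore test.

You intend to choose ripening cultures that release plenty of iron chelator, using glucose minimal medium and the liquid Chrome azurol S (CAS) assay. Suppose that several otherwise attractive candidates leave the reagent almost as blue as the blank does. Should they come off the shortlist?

Possible cause: The substrate may be concealing their ability. In genera such as Pseudomonas and Brevibacillus, siderophore output depends on carbon source, and a strong producer can appear negative on the wrong one. That is a reason to check rind bacteria too. Repeating the glucose culture cannot settle the matter.

Action: Wash precultures three times in saline. Inoculate parallel cultures on 20 mM glucose and 30 mM succinate, adding a third substrate where practical. Use M9-type medium without added iron, and leave phosphate near 70 mM, since lowering it can cost yield, as it does in one Rhodococcus strain.

Collect supernatants after 3, 5 and 9 days. Mix one volume with four of water, and treat sterile medium likewise, confirming that this blank reads like water with CAS reagent. Once absorbance at 630 nm settles, calculate (blank − sample)/blank. Convert within the linear range of desferrioxamine B standards in equally diluted medium, and multiply by five.

Decision: Shortlist by each candidate's highest titer. Retain apparent negatives until you have tried another substrate and CAS agar.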